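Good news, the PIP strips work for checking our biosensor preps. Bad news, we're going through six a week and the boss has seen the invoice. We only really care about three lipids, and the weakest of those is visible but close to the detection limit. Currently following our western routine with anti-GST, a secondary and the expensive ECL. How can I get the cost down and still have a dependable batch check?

Spot your own mini-strips with just those three lipids. The bought strips are probably your biggest expense, and 100 µg of each lipid provides hundreds of spots.

- Buy long-chain lipids, since short-chain versions wash off. Dissolve them in chloroform/methanol/water (1:2:0.8, or as the supplier recommends) and store aliquots in glass at -20°C.
- Using a glass syringe, spot 1 µL containing 100 pmol onto nitrocellulose, plus a solvent blank. Add a 300 pmol spot of the weakest lipid for a more comfortable margin.
- Dry for an hour, then store dark and desiccated at 4°C. Start with a month's supply until you know how well they keep.
- Cut the strips small enough to probe in 1 to 2 mL, which also saves antibody and substrate.

Keep the expensive ECL for now, as a cheaper one could lose your weakest spot and fail a good prep. Around 100 to 200 µL will cover a mini-strip. An HRP-conjugated anti-GST saves a step, but may cost you sensitivity.

Blocking first, as for a western, can weaken lipid signals, possibly by covering the head groups. If your weakest spot stays marginal, put a dried strip straight into fresh blocker already containing the biosensor. The benefit is uncertain on nitrocellulose, so compare it with a pre-blocked strip at equal protein incubation time and exposure.

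Before switching, compare homemade and commercial strips using one good prep and, ideally, a failed one. Then include a frozen aliquot of good prep in every run, at matched concentration and exposure, so you can distinguish bad protein from bad strips. Keep a few commercial strips for new constructs, where the full panel matters.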